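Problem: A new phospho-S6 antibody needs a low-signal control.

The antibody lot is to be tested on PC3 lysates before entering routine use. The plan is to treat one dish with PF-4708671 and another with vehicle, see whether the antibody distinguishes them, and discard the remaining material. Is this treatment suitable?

Solution: Yes. PF-4708671 lowers phospho-S6 in PC3 cells, which is all this test requires.

Trouble arises when the drug is taken to represent stress. It increases S6K1 Thr389 phosphorylation and decreases tubulin acetylation in unstressed PC3 cells, opposite to sulforaphane in mouse fibroblasts. Here the lysate serves only to test an antibody, and nothing is being inferred about stress or the kinase's other functions.

Prepare both dishes as planned, load equal protein, and look for a weaker band in the treated lane.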